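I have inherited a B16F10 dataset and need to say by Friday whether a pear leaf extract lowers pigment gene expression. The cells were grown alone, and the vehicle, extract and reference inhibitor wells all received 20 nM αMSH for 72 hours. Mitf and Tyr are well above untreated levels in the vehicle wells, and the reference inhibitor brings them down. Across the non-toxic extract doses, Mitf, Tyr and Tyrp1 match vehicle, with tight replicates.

The obvious first move is to compare extract with vehicle and accept the negative. Is that safe? I would hesitate if I were seeking stimulation in cells given extract alone, since a potentiator can stay silent without keratinocyte signals. That would call for retesting with an inactive αMSH dose, around 0.2 nM.

These wells already contain a fully stimulating dose, as an inhibitor screen should, so the signal is present. I will calculate 2^(−ΔΔCt) against stimulated vehicle and report no detectable suppression of these transcripts at the tested doses.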